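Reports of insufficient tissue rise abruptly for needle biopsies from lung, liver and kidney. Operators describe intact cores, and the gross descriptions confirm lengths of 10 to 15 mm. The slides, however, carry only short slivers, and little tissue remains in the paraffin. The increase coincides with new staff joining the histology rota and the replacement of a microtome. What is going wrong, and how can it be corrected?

The cores are most likely being cut away during block facing. Adequate gross lengths and nearly empty blocks place the loss in the laboratory, and an 18G core is under 1 mm thick, so a few dozen turns at 20 to 30 microns can remove most of it.

New staff may be trimming biopsies like resection blocks, or the new microtome may have a coarser trim setting or a misaligned holder that shaves obliquely. Also check embedding, because cores lying tilted or at different depths are consumed as the cutter chases a full face. A loose clamp or faulty advance is less likely, and usually gives thick and thin sections or chunks torn from the block.

To separate these, trace 20 to 30 affected blocks by embedder, cutter and microtome, and inspect new blocks before cutting to confirm that the cores lie flat. Then have a new and an experienced technician each cut practice cores from surplus tissue on the new machine and another one. Loss that follows the person indicates technique, while loss that follows the machine calls for a settings and alignment check, then servicing if it persists.

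Meanwhile, give needle biopsies to experienced staff on a proven microtome. Embed cores flat with a tamper, one or two per block, and split each case across at least two blocks. A little eosin during processing makes them easier to see. Align the block to the blade, disable automatic trimming, and approach at 5 to 10 microns, stopping as soon as tissue appears. Cut at 3 to 4 microns and save the intervening ribbons on charged slides, since each refacing costs tissue. Sign staff off on practice cores and track insufficiency weekly.

Log this as a quality incident and review the affected cases. Look for spare sections or cytology material and re-embed any remnants before requesting another biopsy, and tell clinicians promptly which patients still lack a diagnosis.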